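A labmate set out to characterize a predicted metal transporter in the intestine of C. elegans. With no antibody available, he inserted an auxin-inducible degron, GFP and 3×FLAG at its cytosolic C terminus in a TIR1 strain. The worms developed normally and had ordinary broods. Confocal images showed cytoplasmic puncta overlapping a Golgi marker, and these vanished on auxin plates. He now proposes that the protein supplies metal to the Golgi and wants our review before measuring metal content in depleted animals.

Imaging the depletion strain saves an edit, but it shows only where the fusion collects. A bulky cassette can leave most of a multipass protein partway along the secretory route, even at a terminus that accepts small tags. The worms may thrive on the little that arrives. Loss on auxin confirms the signal's identity, and more isolates would simply share any trafficking fault.

The essential addition is a separate strain for location.

1. Insert 3×FLAG alone, about 3 kDa, into the same parent. Keep the guide, homology arms, linker and untranslated region unchanged.
2. Assign the organelle by co-staining this strain with compartment markers. Cover several developmental stages, including dividing embryonic cells, since residence may be brief.
3. Stain untreated degron worms alongside it, including endoplasmic reticulum and Golgi markers. Subtract background and divide the signal within each marker mask by the whole-cell signal. Judge strain differences against variation among independent isolates. Use longer exposures to seek a faint pool at the destination.
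4. Run both strains on one blot. After allowing for tag mass, a changed balance of full-length and shorter forms suggests altered processing.
5. If the patterns conflict, provisionally accept the small tag. Test it with another insertion site or mass spectrometry of fractionated untagged worms, particularly if it too marks the Golgi or endoplasmic reticulum.
6. Retain the degron strain for depletion, even if misplaced, provided it is normal untreated, loses the protein efficiently and is rescued by a degron-free copy. Confirm the phenotype by RNAi. Otherwise, relocate the degron or switch systems.
7. Include untreated degron worms and auxin-treated parents in the metal measurements, because healthy animals can already differ chemically.

The evidence behind this precaution is narrow and does not prove that tag size is responsible. His Golgi assignment may survive, but he should see the two strains together before building on it.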